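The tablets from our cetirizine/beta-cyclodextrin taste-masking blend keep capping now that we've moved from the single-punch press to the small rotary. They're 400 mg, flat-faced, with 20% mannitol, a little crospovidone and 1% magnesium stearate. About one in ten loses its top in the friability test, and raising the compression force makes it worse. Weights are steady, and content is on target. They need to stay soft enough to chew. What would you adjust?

I'd add precompression, slow the turret and back off the main force. Capping that appears on a rotary and worsens with force usually means trapped air and elastic recovery, because the blend has less time to vent and bond. I'd work through these in order.

- Start at the lowest practical speed, with precompression at about 10 to 30% of the main force, and use the lowest main force that passes friability. Around 40 to 70 N is a reasonable starting hardness for a chewable. If there is no precompression roller, rely on speed, and compress higher in the die if you can so that air escapes sooner.
- Check for overlubrication, since a force feeder keeps mixing the stearate and weakens bonding. Add it last, blend for only two to three minutes and slow the paddles. Try 0.5 to 0.75% while watching ejection force, or switch to 1 to 2% sodium stearyl fumarate if the tablets stick.
- Strengthen the blend if it is fine or overdried. Use spray-dried or granular mannitol, and add 3 to 5% copovidone or about 10% microcrystalline cellulose, bearing in mind that more cellulose tastes chalky. Compare loss on drying with a good batch, because beta-cyclodextrin compacts less well when it loses water.
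- Inspect the tooling for die wear rings and hooked punch edges, especially if failures come from particular stations. Tapered dies help venting, and bevelled edges reduce chipping.

The quickest test is to run one blend slowly and at normal speed, each with and without precompression, and also on the single-punch press. If slowing or precompression cures it, the settings are enough. If it now caps on the single-punch too, look at the blend. Repeat friability after 24 hours, as capping can be delayed, and aim for no caps and under 1% loss.

If it persists, granulate to remove the fines, preferably by slugging or roller compaction, then recheck the taste and chewability.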